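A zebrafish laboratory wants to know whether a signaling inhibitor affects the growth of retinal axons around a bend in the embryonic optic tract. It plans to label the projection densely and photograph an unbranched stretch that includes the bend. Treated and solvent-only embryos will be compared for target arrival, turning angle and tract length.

The usual scores can all be supplied by the axons that succeed, so they may overlook others that stop. At the Xenopus laevis mid-diencephalic turn, disrupted signaling can roughly halve the onward tract's width while some axons still arrive. That is a reason to check in zebrafish.

Let A axons reach the bend and S stop there. The bend holds A axons, while the onward bundle holds A − S. Assuming similar packing at both places, increasing S thins only the onward bundle. Dividing its width by the bend's width therefore tracks narrowing relative to each tract's own size, although it cannot give S.

Fix landmarks, edges and an endpoint in pilot controls, checking that their widths are reproducible. On blinded images, measure W1 perpendicular to the tract at the bend and W2 at the widest point beyond, using zero if nothing passes. Compare W2/W1 between groups, including embryos with innervated targets. Inspect both widths, bundling and axon endings, and examine older embryos for catch-up.

Add the ratio to the planned scores, and confirm that it behaves reliably in fish before resting a conclusion on it.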